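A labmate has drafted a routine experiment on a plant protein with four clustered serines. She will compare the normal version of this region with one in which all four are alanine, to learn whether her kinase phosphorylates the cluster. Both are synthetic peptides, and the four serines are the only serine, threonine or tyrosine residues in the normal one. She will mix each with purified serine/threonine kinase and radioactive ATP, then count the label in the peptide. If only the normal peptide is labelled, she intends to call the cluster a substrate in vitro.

The design is sound, and that conclusion would follow.

Replacing every serine causes trouble when a normal phenotype is taken to mean that phosphorylation does not matter. In yeast Ltv1, a fully substituted cluster supports normal growth and release from pre-40S particles, although a partly substituted one does not. The additional changes may loosen binding or allow phosphorylation elsewhere to suffice.

Here the measurement is the transfer of phosphate to an isolated peptide. There is no particle to escape from, no downstream function to rescue, and no other site for this kinase to use. Neither explanation has anything to act on. The four-alanine peptide simply lacks the acceptor residues, which makes it the right negative control for a question about the cluster as a whole.

She can carry out the assay in the ordinary way.

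1. Dissolve the two peptides at the same concentration in kinase buffer containing magnesium.
2. Prepare matched reactions with equal amounts of enzyme, together with the usual blank lacking peptide.
3. Start the reactions with the same mixture of unlabelled and gamma-labelled ATP, and incubate them for the same time at the same temperature.
4. Stop the reactions and separate the peptides from free ATP by the lab's standard procedure.
5. Count the samples and subtract the blank. Divide the net counts by the specific activity of the ATP to obtain the amount of phosphate transferred.
6. Compare incorporation into the two peptides.

She should order the two peptides as drafted and, on finding label in the normal one and background in the alanine version, report that the kinase phosphorylates this serine cluster in vitro.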